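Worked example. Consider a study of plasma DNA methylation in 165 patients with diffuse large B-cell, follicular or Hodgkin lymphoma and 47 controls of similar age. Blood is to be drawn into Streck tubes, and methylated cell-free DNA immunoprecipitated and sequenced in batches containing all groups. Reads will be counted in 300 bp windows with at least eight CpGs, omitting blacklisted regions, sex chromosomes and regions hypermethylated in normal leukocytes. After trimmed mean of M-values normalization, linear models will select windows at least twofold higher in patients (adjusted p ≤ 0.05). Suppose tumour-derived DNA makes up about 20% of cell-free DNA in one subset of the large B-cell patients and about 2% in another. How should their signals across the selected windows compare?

If this comparison came out wrong despite balanced batches and clean controls, I would look first at normalization. Trimmed mean of M-values assumes that most windows are unchanged. Removing leukocyte-methylated regions discards much of the stable signal, so a large tumour contribution could be partly scaled away without affecting the healthy controls.

How much would that take? Erasing a tenfold difference would require most of the informative windows to rise together with tumour fraction. The method ordinarily trims 30% of log ratios from each end, and lymphomas hypermethylate a minority of CpG islands, leaving many retained windows at background. Provided the factors are calculated across all retained windows before selection, I expect modest compression at most.

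I also wonder about immunoprecipitation saturating. But tumour fragments from these windows are a small part of the methylated DNA competing for antibody, even at 20% tumour fraction. Their recovery should remain roughly proportional to their abundance.

That leaves background, which the leukocyte filter reduces but cannot abolish. As a rough illustration, if background equals the signal from 1% tumour DNA, the comparison becomes 21 to 3, or sevenfold.

I therefore expect the 20% subset to show clearly higher signal across the selected windows, approaching tenfold in the excess over controls and somewhat less in total normalized counts. The 2% subset should sit much nearer the controls, overlapping them in individual windows but probably elevated in aggregate. Individual tumours will differ in which windows they methylate.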